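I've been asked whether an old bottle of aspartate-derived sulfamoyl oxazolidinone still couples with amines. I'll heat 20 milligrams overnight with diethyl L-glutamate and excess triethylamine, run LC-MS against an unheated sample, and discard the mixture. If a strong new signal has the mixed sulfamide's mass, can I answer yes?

I'm giving delicate molecules a long, vigorous treatment, and that can create altered products which pass for the expected one. With these esters, heating in base can yield diastereomers, probably by deprotonating the α-carbons. Their NMR signals would be doubled. If I needed one stereoisomer, I'd make the sulfamoyl chloride without base and couple it cold and briefly.

To mislead me, though, the side reaction would have to fake or hide coupling. Inversion changes no mass, and every stereoisomer of this sulfamide requires the same new bond. Scrambling may well occur, but nothing from this vial will be used. I'll run the test as written, count both peaks if that mass appears twice, and take a strong new signal as a yes.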